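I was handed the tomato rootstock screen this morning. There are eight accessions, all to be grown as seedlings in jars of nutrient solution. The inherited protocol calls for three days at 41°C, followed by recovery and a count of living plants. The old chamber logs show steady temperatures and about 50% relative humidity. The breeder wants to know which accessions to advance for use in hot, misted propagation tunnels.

What would I be selecting for? Vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100). Entering 41°C and 50% gives about 3.9 kPa, which is very drying air. Young rice can dehydrate fatally during prolonged heat with its roots in solution. If tomato does too, this protocol could favor water savers whose advantage fades under mist.

I therefore need all eight accessions at both 50% and near saturation, with equal air temperatures and full jars. I'll pilot the duration to get partial survival, then aim for three independent runs of about 50 plants per group, scored ten days later.

I can't assume humid air will help tomato, since even the rice evidence is slim and losing evaporative cooling could hurt. I'll record leaf and solution temperatures and sample leaf water content through at least 36 hours. More deaths and drier leaves at 50%, without higher temperatures, would implicate dehydration.

The breeder will get both rankings. I'll flag leads that shrink near saturation as probably involving water retention, and recommend accessions that stay ahead for tunnel testing.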